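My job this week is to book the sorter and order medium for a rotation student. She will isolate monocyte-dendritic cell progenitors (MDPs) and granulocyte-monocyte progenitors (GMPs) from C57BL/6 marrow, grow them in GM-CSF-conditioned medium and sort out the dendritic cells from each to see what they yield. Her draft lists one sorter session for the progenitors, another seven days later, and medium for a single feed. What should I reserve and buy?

Her draft only covers the MDPs, whose dendritic cells peak within a week. In this medium, those from GMPs peak after the second week, so stopping on day 7 would make good GMP cultures seem unproductive.

The GMP plates need about three weeks, with half their medium replaced by fresh GM-CSF medium every three to four days. She should carry some MDP wells along too, so that she can compare cultures of equal age. I will book the sorter for days 0, 7 and 21 and order enough medium for the extra fortnight.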